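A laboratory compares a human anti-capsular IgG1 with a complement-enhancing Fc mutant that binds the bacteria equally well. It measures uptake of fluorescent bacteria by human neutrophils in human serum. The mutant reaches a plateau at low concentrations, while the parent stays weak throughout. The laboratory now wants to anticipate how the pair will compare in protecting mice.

Question 1. Do these curves show that the parent will fail in mice?

No. The animals provide mouse complement, with which a parent that seems nearly inactive in human serum can drive phagocytosis and protect. The mutant may still win, but by much less.

Question 2. What belongs in the selection assay?

Keep the human neutrophils and run 2.5% serum from the intended mouse strain beside 2.5% IgG/IgM-depleted human serum. Raise the mouse serum only if a positive control barely exceeds background. Titrate both antibodies twofold from about 8 µg/mL. For each serum, include no antibody, an irrelevant IgG1, and both candidates with heat-inactivated serum (56°C, 30 minutes).

Question 3. How should the results be used?

Within each serum, divide the parent concentration by the mutant concentration giving equal raw fluorescence. Report a lower bound if the parent never gets there. Let the mouse curves guide animal work. The evidence covers only one antibody and its variants, so check by giving mice the parent at the mutant's dose and about threefold higher.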